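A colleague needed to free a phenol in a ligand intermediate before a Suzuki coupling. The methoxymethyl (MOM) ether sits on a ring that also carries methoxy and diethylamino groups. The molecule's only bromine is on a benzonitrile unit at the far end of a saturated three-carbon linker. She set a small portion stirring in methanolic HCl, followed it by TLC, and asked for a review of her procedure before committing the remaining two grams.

Methanolic HCl is a sound choice here. It can remove bromine, or replace it with chlorine, when the brominated ring is electron-rich enough to be protonated at the carbon bearing bromine, especially para to a hydroxyl and ortho to an amino group. Such substrates call for HBr. Her bromine, however, is on an electron-poor benzonitrile ring, and the saturated linker insulates it from all three donors. She should carry on with HCl, confirm complete conversion, and isolate and characterize the product as usual.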